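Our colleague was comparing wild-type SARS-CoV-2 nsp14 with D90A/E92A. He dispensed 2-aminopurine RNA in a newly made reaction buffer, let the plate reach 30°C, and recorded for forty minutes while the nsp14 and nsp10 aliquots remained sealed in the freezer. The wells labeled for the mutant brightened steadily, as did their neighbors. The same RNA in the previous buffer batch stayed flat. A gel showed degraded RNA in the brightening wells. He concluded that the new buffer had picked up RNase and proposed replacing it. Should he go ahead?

Yes, he should. Blaming RNase is premature when a rise occurs in wells that actually hold D90A/E92A and nsp10, because that complex may have some activity of its own. Results differ between labs, so such a rise has to be checked by testing separately purified subunits singly and in combination.

Here the proteins were still in the freezer. Whatever the mutant can or cannot do, it played no part in these traces, and testing the subunits would not explain them. The gel confirms that RNA was being broken down, and the stable signal in the older batch points to the new buffer. Routine cleanup is the appropriate response.

1. He should discard the plate, the suspect buffer and any RNA diluted in it. Partly digested substrate starts out bright and leaves less signal for the real reaction.
2. He should clean the bench and pipettes, change gloves, and open fresh tubes and filter tips.
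3. He should remake the buffer from RNase-free water and clean stocks, confirming the pH and the final magnesium concentration of 2 mM.
4. He should incubate about 10 µM duplex RNA in the replacement at 30°C, alongside RNA in the older batch. The read should last as long as the planned experiment, with excitation at 310 nm and emission at 380 nm.
5. If the replacement also drifts, he should swap its ingredients one at a time until he finds the source. Subtracting the drift would be a poor substitute, since the substrate would still be degrading.
6. When the trace stays flat and the RNA looks intact on a gel, he should divide the buffer into aliquots and note the batch in his records.

He can then resume the comparison he planned, with enzyme-free substrate as zero. Nothing on this plate gives him a reason to repurify either protein.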